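Three kilobases of DNA trailing behind a kinesin motor exert almost no drag. Even so, the motor's runs along its track can last longer, probably because it drifts away more slowly after letting go, and grabs hold again unseen.

Or take two leaf proteins, each carrying part of a fluorescent marker. Exchange the parts and they still glow, but an entire class of organelle can go dark, possibly because an address signal is masked. The mechanisms differ, but each attachment looks innocent by one measure and changes behaviour by another.

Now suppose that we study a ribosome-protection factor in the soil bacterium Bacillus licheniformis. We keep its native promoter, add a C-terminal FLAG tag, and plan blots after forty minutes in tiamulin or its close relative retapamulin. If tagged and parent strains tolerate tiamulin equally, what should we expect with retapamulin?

Again we have an appendage, one reassuring measure, and other interactions that it could upset. Tiamulin tolerance is our negligible drag, or our surviving glow. In Bacillus subtilis, a tag on such a factor can spare tiamulin resistance and cut retapamulin resistance eightfold. Interference at the ribosome is possible, but the difference between drugs is unexplained. For our organism, then, expect equal or lower resistance, and suspect that the parent's doses could suppress the induction we want to see.

To settle it, find the minimum inhibitory concentration of each drug for parent, tagged strain and knockout in one experiment. The reporter needn't equal the parent. If it comfortably exceeds the knockout on both drugs, use it, with doses scaled to its own tolerance.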